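When does a higher reading not mean more of the thing measured? In brain scans, freer water diffusion is taken to indicate damaged white matter. Yet enlarged fluid cavities may raise the reading by contaminating voxels, while also diluting spinal fluid proteins. People with low protein levels could thus look more damaged than they are.

In learning games, picking the lower-valued option counts as exploration. After the payoffs switch, however, players who cling to their former choice earn the same credit without exploring at all. Each measure singles out whoever has more of an unintended ingredient.

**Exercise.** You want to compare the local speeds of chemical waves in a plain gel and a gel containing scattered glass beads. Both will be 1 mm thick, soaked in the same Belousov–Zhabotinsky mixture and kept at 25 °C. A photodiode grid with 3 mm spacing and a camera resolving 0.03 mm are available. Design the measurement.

**Solution.** Speed must be inferred from arrival times, and the samples may differ in a geometry that affects the inference. Fronts wrinkle as they pass beads, so wrinkling is our candidate for the cavities or the habit. Widely separated sensors probably average differently directed time gradients into a smaller one, whose reciprocal is too large.

Complex brain waves in mice do look faster and more planar when sampled coarsely, sometimes enough to reverse a ranking. Whether gels behave likewise needs testing, but the bead gel could wrongly appear faster, even with identical equipment. Flat fronts on the photodiodes would prove nothing about wrinkles between them.

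Film both gels. Downsample to 0.1, 0.3, 1 and 3 mm, extracting new arrival times from each version, and plot speed and planarity against spacing. Believe an ordering that holds toward the camera's full resolution, and describe one that flips as dependent on scale.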